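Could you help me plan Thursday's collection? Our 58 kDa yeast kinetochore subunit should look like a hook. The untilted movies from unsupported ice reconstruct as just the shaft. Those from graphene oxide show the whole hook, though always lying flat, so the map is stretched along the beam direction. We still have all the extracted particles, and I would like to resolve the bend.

The usual move is to tilt the graphene oxide grid, but that sacrifices signal, and your unsupported particles may include whole hooks at other angles. Before Thursday, reload them all and drop the populous shaft-only classes. Repeat 2D classification with increased class counts, since 3D sorting can miss the distinction. Combine well-defined hooks with the supported set if they fill its angular gaps. Support for this is slim, so inspect your orientation plots. If gaps persist, use Thursday to test 30–35° tilts, which benefit some small proteins, and judge the map before continuing.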